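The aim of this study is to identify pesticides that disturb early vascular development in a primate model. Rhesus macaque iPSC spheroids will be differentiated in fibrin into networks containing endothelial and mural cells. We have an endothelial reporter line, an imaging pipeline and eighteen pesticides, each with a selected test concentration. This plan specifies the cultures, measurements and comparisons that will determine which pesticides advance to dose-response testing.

Every pesticide will be tested both with and without added VEGF and FGF2. These factors can shift formation from assembly within spheroids toward outward sprouting while barely changing final area. A chemical may abolish vessels in only one condition, so any single medium, including one with a titrated dose, risks false negatives.

1. We will embed 10–30 small spheroids per 25 µL gel. Basal medium will be Advanced DMEM/F12 with GlutaMAX, 60 µg/mL ascorbic acid and 5 µg/mL aprotinin.
2. Cultures will receive 6 µM CHIR99021 on days 0–2 only, since longer exposure blocks endothelial differentiation.
3. On days 2–12, each pesticide will be applied in basal medium and in medium containing 50 ng/mL VEGF plus 20 ng/mL FGF2, refreshed every three days. Both conditions will share a plate, each with vehicle controls.
4. We will image sprouting around day 6 and networks on days 12–14.
5. We will record area, branch count and mean branch length, estimating diameter as area/(count × mean length). Sheets, rounded cells and absent endothelium will be scored separately, because fluorescence alone does not establish vessels.
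6. Effects will be expressed against vehicle in the same medium, with thresholds based on that medium's control variability. A hit in either medium will advance, and effects will not be averaged across media.
7. Claims of medium dependence will require a pesticide-by-medium interaction across independent differentiations.

This design rests on limited evidence and may not transfer to macaque cells. A pilot will therefore check that both media support networks and that supplements increase early sprouting. It will include 20 µM DAPT as a candidate medium-dependent control and continued CHIR99021 as an inhibitor in both. If basal networks fail, we will use the lowest supplementation that supports them. Because the factors vary together, we will not attribute differences to either alone.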